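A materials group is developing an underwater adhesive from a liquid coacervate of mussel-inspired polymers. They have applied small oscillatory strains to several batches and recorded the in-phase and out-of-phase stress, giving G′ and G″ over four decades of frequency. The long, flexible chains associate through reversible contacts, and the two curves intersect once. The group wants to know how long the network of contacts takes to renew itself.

Flexible chains with reversible contacts can shed stress in two ways, by changing conformation and by changing partners. Assign these times τ₀ < τ₁ and viscosities η₀ and η₁, remembering that this molecular interpretation is inferred.

The stresses add, so G(t) = Σ (ηᵢ/τᵢ)exp(−t/τᵢ). Under oscillation, this gives

G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²].

Equating them yields

Σ ηᵢ(ωτᵢ − 1)/[1 + (ωτᵢ)²] = 0.

The terms must have opposite signs, so the inverse crossover lies between τ₀ and τ₁. The slow term never exceeds about 0.21η₁, while the fast term stays near −η₀ until ω approaches 1/τ₀. Thus, once η₀ exceeds roughly a quarter of η₁, cancellation occurs near the fast timescale, potentially over tenfold below τ₁.

The group should therefore fit both expressions simultaneously, with shared nonnegative parameters and ω in rad/s, and report τ₁. They should bootstrap over batches, confirm that the sweep includes 1/τ₁, and keep one mode if it suffices. A broad spectrum that neither model fits may have no single renewal time.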